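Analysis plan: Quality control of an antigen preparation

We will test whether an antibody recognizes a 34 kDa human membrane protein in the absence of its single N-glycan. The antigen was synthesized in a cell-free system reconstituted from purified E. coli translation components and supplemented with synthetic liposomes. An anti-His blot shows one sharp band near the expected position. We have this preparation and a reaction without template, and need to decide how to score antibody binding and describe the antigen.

The antigen will be described as nonglycosylated and analyzed by ordinary Western blotting.

Extra calibration would matter if we were inferring the loss of a glycan from band position. Endo H, for example, leaves one GlcNAc, which can visibly retard a membrane protein of this size despite weighing only 0.2 kDa. Adjacent Endo H and PNGase F digests then show whether the gel distinguishes that remnant from no sugar. Our translation system, however, contains no glycosylation machinery. No glycan was ever attached, so there can be no remnant, and those digests are unnecessary.

We will run the antigen and the reaction without template on duplicate blots with size markers. One blot will receive the test antibody and the other anti-His. Binding will be scored as positive if the test antibody reproducibly detects a band at the anti-His position that is absent without template. A positive result will show that recognition does not require the N-glycan. A negative result will not establish glycan dependence, since denaturation can also destroy an epitope.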